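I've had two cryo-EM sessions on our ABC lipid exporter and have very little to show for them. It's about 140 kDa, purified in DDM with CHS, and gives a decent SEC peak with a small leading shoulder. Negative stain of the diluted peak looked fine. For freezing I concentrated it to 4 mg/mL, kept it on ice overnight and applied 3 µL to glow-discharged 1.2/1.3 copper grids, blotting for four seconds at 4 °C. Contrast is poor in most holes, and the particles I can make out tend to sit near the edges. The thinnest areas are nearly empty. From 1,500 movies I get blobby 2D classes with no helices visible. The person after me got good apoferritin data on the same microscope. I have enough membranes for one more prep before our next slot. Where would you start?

I'd start with excess DDM/CHS from concentrating, which would explain the poor contrast. Next likeliest are thin ice excluding particles and overnight aggregation.

Before the prep, rerun any leftover concentrate on SEC to check for aggregation, and measure ice thickness on your existing grids. Poor contrast even in thin ice points to detergent. Check which concentrator you used, too, since at 50 kDa regenerated cellulose tends to retain dilute DDM while polyethersulfone can pass it. CHS may change that, so assay the concentrate's detergent if you can.

Exchange into LMNG/CHS on the affinity column, concentrate with a 100 kDa cutoff before SEC, and run in about 0.002% LMNG or 0.01% GDN. Exclude the shoulder, concentrate minimally to 3 to 5 mg/mL, spin hard and freeze that day. Try blots of 2, 3 and 4 seconds, preferably on gold grids, and screen before your slot.

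Put a third of the prep into nanodiscs as your fallback. If holes stay empty, try graphene oxide with more dilute protein.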